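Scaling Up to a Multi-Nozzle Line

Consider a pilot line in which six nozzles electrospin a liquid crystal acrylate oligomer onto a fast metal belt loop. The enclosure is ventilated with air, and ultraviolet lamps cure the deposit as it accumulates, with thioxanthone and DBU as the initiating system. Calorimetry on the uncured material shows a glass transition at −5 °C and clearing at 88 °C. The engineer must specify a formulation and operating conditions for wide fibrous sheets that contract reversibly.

Design the line for rapid gelation, beginning with a warm belt. A cool belt looks safer because it slows flow, but these fibers land above their glass transition and keep merging and relaxing until they crosslink. Moderate heat can improve both definition and alignment, probably through faster propagation, more mobile reactive ends and weaker oxygen inhibition.

First, use infrared heating to hold the belt surface near 50 °C, with the enclosure near 26 °C. Check that each uncured formulation clears above the belt temperature. Begin with 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s.

Second, supply ample initiator: 8–16% thioxanthone and 12–20% DBU by oligomer mass.

Third, obtain spinnability through branching, since lengthening linear chains dilutes their reactive ends. React short diacrylates with a tetrathiol, keeping R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Start near 0.3 g/mL in chloroform, raising branching and concentration for shorter precursors.

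Fourth, vary precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the molar masses of precursor and tetrathiol. Roughly 1 mmol/g is a sensible center, though the window depends on chemistry. Sparse networks lose alignment, while very dense ones hardly move.

Fifth, run the belt both heated and unheated, because cure rate is difficult to measure during spinning. Wash the sheets in dichloromethane, then examine shape by electron microscopy and alignment by polarized microscopy. Either can fail alone, and either failure should first raise suspicion of slow curing. Confirm with load-free thermal cycling and X-ray scattering, aiming for a Hermans factor of about 0.5 or higher.

Support for heating is qualitative and narrow. The best temperature is unknown, chilling is untested, and faster drying may contribute. Fibers that vitrify on landing, clear at low temperatures or cure quickly under nitrogen may not benefit.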